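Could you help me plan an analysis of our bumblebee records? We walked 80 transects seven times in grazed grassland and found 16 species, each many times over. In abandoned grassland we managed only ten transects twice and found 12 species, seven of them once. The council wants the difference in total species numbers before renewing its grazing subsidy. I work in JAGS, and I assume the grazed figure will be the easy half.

The grazed total is actually the likelier one to have convergence trouble. With data-augmented occupancy models in JAGS and a Beta(0.001, 1) inclusion prior, inclusion indicators can barely move when nearly every species has been found. Richness R-hat may exceed 1.5 or become infinite, and your difference would inherit that poor sampling.

1. Run a pilot for each grassland. Draw occupancy ψ and detection p from its community distributions, then average [1 − ψ(1 − (1 − p)^J)]^S, with S transects and J walks, to estimate the fraction missed.

2. For the grazed land, initialize chains with different numbers of unseen bees included. View their richness traces individually and assess hyperparameters on their own. Running longer may leave the sticking intact.

3. Expect better mixing on the abandoned land. However, if over about 15–20% were missed, that total will be vague and often inflated, which could conceal a benefit of grazing.

4. Calculate the difference chain by chain, then repeat with other priors and covariates. Tell the council about any stuck chains, and call the comparison unresolved if the conclusion changes.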